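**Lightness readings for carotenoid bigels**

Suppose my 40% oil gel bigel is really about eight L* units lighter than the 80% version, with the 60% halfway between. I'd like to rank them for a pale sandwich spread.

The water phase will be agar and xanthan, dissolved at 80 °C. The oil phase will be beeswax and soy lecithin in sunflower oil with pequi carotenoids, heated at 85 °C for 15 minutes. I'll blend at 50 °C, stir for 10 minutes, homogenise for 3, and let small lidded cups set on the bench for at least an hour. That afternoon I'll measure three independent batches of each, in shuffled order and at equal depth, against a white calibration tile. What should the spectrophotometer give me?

You should see the 40% oil gel bigel read lightest, the 60% about four L* units lower, and the 80% about eight lower, give or take batch scatter. The 40% version therefore ranks first for a pale spread.

Continued setting could in principle shift lightness, since wax crystals and droplets scatter light. However, agar gels at roughly 35–40 °C and beeswax crystallises as the mixture cools, so small cups will have formed most of their structure within an hour. Later rearrangement should have little optical effect, and carotenoids will barely fade over one afternoon in lidded cups. To upset the ranking, drift would have to move one formulation about four units relative to its neighbour, which is implausible here. Shuffling also keeps measurement time from consistently favouring one recipe.

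Equal depth and the same calibration make the readings comparable, and three independent batches should comfortably resolve steps of this size. Report mean L* and standard deviation for each. A four-unit step should also be visible side by side.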